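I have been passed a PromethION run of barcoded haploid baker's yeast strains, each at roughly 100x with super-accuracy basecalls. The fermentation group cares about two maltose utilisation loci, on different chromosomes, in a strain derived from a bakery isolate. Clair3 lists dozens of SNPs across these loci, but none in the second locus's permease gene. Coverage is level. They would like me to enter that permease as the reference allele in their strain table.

Before I fill in that cell, I need to know whose reads are sitting on the gene. These loci are long, similar and evidently full of differences. In yeast as in bacteria, that combination can send reads to the wrong locus. A real SNP then appears in only part of the pileup, and haploid calling may drop it. A two-way exchange would leave coverage level.

I will self-align the reference to find where the shared sequence ends, then tabulate bases at both loci, watching for splits well beyond single-copy noise.

The deciding evidence will be reads that reach chromosome-specific sequence. Near telomeres that may be far away, so I must count how many get there. I will build each consensus from those reads, confirm that the splits vanish, and compare with the reference. Lingering splits could mean a third locus or an impure culture.

I will also try Medaka with the matching model, though its advantage has only slight, bacterial evidence behind it. Meanwhile, the table will say "unresolved".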